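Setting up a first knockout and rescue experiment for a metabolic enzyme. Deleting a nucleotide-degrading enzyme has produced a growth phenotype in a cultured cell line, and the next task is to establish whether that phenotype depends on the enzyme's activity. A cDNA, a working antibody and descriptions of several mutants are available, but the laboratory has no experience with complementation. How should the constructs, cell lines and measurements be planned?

I would put empty vector, wild type and a catalytically dead mutant into the knockout, with parental cells plus empty vector as the reference. Choose an active-site mutant reported to fold and oligomerize normally, and ideally add a second. If your enzyme is SAMHD1, use D207N, since the allosteric mutant D137A looks inactive when purified but can still lower dNTPs when overexpressed. That may not hold in every system, so check your mutant's dNTP levels against empty vector and wild type.

Use one lentiviral backbone with a modest promoter such as PGK and an unused selection marker. Leave the protein untagged, since you have an antibody. If Cas9 is still present, silently disrupt the PAM or guide seed, then sequence each plasmid.

Transduce at an MOI around 0.3, select until untransduced controls die, and freeze pools early. Use two knockout clones if possible. Blot beside parental cells, aiming for matched, near-endogenous expression, because excess enzyme can deplete nucleotides and itself slow growth. If expression is toxic or unequal, switch to a titratable doxycycline-inducible vector.

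Count cells over five to seven days in three independent experiments, avoiding ATP readouts because you are altering nucleotide metabolism. Repeat the blot each time, and confirm activity by lysate assay or substrate LC-MS.

Rescue by wild type alone supports a requirement for catalysis. Rescue by both suggests a noncatalytic role, provided the mutant really is inactive. If neither rescues, check expression and isoform, then suspect a clonal or off-target effect.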